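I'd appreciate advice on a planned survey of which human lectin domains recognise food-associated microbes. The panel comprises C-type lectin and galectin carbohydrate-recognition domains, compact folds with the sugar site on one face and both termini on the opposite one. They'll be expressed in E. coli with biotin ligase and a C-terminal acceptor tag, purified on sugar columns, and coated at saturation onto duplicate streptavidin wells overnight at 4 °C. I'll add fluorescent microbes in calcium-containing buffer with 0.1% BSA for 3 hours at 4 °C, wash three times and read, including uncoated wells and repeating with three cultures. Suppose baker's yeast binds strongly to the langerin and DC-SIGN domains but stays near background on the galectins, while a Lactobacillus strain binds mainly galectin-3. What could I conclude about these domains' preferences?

The tag and surface are the first things I would examine, since tethering could hide a binding site. To create your pattern, though, it would have to block some domains almost completely. Your termini lie opposite the sugar site, and enzymatic biotinylation modifies one lysine in the tag, so attachment should point the sites towards the microbes. Dense coating also supplies the avidity these weak sites need to survive washing.

The other materials could conceivably compete for binding or add their own. However, streptavidin and BSA are not glycosylated, nor are your E. coli products, and uncoated wells reveal general stickiness. Any sugar or EDTA from column elution should leave when you rinse off the coating solution. Calcium supports the C-type sites without inhibiting galectins, and the cold limits microbial growth. None of these readily explains two microbes choosing different domains.

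The overnight wait does expose the proteins to air, and some galectins, notably galectin-1, lose activity through cysteine oxidation. Sugar-column purification shows that they were active beforehand, but an individual blank well could still understate binding. That would not overturn the main contrast, because galectin-3 captures the Lactobacillus and is therefore working when it fails to capture yeast. Labelled asialofetuin would check any galectin that binds nothing.

You can reasonably conclude that these domains have distinct microbial preferences. Langerin and DC-SIGN recognise baker's yeast, as expected from its mannan-rich wall, which offers essentially no β-galactosides for galectins. Galectin-3 recognises this Lactobacillus strain, most likely through a galactose-containing surface polysaccharide. Competition with mannan or EDTA for the former and lactose for the latter would confirm use of the sugar sites. The signals describe multivalent capture of these strains, so I would not convert them to affinities or extend them to all lactobacilli.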